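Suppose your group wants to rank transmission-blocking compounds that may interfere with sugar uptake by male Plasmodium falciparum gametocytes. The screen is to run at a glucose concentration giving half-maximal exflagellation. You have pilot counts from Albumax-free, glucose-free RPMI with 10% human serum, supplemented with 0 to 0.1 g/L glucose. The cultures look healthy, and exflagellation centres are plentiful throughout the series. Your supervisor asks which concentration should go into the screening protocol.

You cannot choose it from these counts. Serum contains about 5 mM glucose, so your zero already holds 500 µM. Exflagellation is half-maximal near 100 µM and saturates near 300 µM, which puts your whole series on the plateau.

Could you leave the serum out? Exflagellation would then fluctuate between experiments even with ample glucose, apparently because serum provides something else. You cannot reliably find half of a maximum that keeps moving.

So keep 0.1% human serum, which brings in only 5 µM glucose yet can support the full response. Repeat the series at that level, washing three times, briefly, at 37°C in each test medium, serum included. Activate in the same medium with 100 µM xanthurenic acid at room temperature, and count at 20 minutes. Normalise to the same culture in glucose and 10% serum, fit a four-parameter curve and take its midpoint.

These figures rest on one strain. Before screening, confirm in three independent cultures that your serum level gives full exflagellation with glucose and none without.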